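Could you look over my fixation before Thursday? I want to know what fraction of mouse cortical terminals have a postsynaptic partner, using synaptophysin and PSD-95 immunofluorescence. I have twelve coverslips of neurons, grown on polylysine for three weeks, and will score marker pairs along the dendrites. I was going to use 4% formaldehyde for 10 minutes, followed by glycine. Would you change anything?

Keep your formaldehyde. It causes trouble when synaptosomes are fixed in suspension, where free particles clump into false pairs even after brief, cold fixation and a glycine quench. Those preparations call for the crosslinker EGS, capture on positively charged glass and a check for aggregates. Your terminals belong to neurons already attached to coverslips, so they cannot drift together during fixation. Fix and quench as planned, then permeabilize, block and stain. Include your usual antibody controls, and score pairs with the same distance threshold on all twelve coverslips.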